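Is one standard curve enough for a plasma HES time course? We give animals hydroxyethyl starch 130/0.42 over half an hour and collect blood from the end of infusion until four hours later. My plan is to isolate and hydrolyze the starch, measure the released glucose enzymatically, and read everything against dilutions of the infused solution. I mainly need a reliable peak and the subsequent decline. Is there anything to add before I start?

Your curve would probably come out about a fifth too low, peak included. The enzymes detect only unsubstituted glucose, and circulating HES becomes more heavily substituted than your standard. Most of that change happens while the infusion is still running.

Add an o-toluidine assay, which also detects substituted glucose, and report its HES result throughout. Expect it to be roughly 15–30% higher from the first draw through four hours. Never rescale the assays to agree at the end of infusion.

Put plasma and infusate standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization, then assay each hydrolysate both ways. Check agreement with infusate spiked into ice-cold blank plasma and processed at once.

Calculate substitution as 1 − U/T, where U is enzymatic glucose and T is total glucose. Check the infusate against its label, then test the infusate-to-first-sample change separately from later drift at each dose.

Those percentages rest on limited evidence from one product in pigs, so let your own paired readings establish the gap.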